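To find out whether the gene regulator YAP needs its partner TEAD, biologists use a YAP mutant that cannot bind TEAD. But the mutation also loosens association with another partner, SRF. In mammary cells, it can abolish responses that removing TEAD actually increases, so TEAD looks essential when it isn't.

Whenever one surface does two jobs, damaging it can make the famous job take credit for the obscure one. Now try a different field.

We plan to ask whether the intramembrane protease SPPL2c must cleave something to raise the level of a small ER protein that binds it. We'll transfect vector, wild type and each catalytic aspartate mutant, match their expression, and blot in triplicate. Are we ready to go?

The aspartates are our shared surface. Cleavage, like TEAD binding, is their famous job. Their obscure one is helping to bind and protect a partner that never gets cut. If our protein is such a partner, both mutants will lose the effect, and we'll announce a need for proteolysis that doesn't exist.

So we aren't ready. With YAP you can deplete the partner, but here we need a more selective mutation. Add a PAL-motif mutant, which retains both aspartates, and verify that it leaves a known substrate uncut. It may not spare binding in every pair, so measure that for all constructs by co-immunoprecipitation. If this inactive enzyme raises the protein as well as wild type does, proteolysis is not required.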